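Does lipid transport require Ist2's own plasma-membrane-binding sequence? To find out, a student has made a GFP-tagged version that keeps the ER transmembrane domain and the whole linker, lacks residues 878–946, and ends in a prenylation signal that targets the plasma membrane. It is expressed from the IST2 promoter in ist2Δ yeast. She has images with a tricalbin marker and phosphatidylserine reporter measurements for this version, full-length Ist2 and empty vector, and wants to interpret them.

The usual approach is to compare mutant with full-length protein and attribute any difference to the missing segment. Its weakness is that transport reflects how much functional tether remains as well as what the segment does. Those two become confounded when a deletion leaves Ist2's long disordered linker loose at one end, because the protein can then mislocalize and apparently aggregate.

Here the transmembrane domain holds one end and the prenyl group holds the other. There is no loose end, so the ordinary comparison applies.

Empty vector gives the signal without Ist2, and full-length gives the signal with complete rescue. The fraction rescued is therefore (mutant − empty)/(full-length − empty), calculated across independent transformants. A value near one means that the native sequence is dispensable when another anchor is supplied. A clearly lower value suggests that it contributes something the substitute lacks.

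Anchor variants do not behave identically in every lab, so she should confirm normal brightness and tricalbin overlap in the images she already has, and then report the comparison as planned.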